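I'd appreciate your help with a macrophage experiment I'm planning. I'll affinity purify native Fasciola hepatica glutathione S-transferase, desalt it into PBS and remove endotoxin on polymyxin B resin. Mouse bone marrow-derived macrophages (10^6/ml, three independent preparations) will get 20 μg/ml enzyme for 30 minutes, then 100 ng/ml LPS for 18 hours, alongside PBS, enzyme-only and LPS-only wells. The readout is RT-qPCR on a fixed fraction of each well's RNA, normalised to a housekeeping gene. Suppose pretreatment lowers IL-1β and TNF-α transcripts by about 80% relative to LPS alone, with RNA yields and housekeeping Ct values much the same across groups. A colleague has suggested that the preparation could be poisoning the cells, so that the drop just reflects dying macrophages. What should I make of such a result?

Your colleague's idea makes a prediction that your measurements can check. For cell loss to explain an 80% fall, roughly four fifths of the responding macrophages would have to die. Dead cells lose and degrade their RNA, so yields would fall and, because you assay a fixed fraction of each well, the housekeeping Ct would rise by about 2.3 cycles. You see neither change. Normalisation also corrects for simple cell loss, so the cytokine transcripts have fallen relative to the RNA of the cells that remain. Some modest toxicity could go unnoticed, but injury severe enough to cause this drop while sparing both yield and housekeeping RNA for 18 hours is unlikely, and your enzyme-only wells offer a further check.

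I also considered carryover from purification. Residual endotoxin could induce tolerance, but you have depleted it, 30 minutes is short for tolerance to develop, and a biologically important dose should raise cytokine transcripts in the enzyme-only wells. Polymyxin B shed from the resin could neutralise your LPS, but the ligand is covalently attached, and blocking most of a 100 ng/ml challenge would probably take something approaching micrograms per millilitre in the final culture. That is unlikely from properly washed resin after dilution into medium. Desalting should likewise have removed most of the glutathione used for elution.

I would read the result as real suppression of LPS-induced IL-1β and TNF-α transcripts by your enzyme preparation, with macrophage death an unlikely explanation. Report the yields and raw housekeeping Ct values alongside it, since they answer your colleague directly. An LDH or live/dead assay would be easy supporting evidence, but the interpretation need not wait for it. Keep the claim to transcript levels at 18 hours, since the experiment does not measure secretion or distinguish an action on the macrophage from the protein intercepting LPS.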